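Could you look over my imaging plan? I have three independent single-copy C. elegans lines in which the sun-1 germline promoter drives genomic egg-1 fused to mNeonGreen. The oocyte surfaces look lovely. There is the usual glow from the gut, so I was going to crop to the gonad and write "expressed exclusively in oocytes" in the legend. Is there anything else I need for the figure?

Keep the gut in the frame, because some of that glow could be your fusion. Your genomic fragment includes introns, which can override a prediction based on the promoter and the protein's usual home. Single-copy germline constructs can be expressed in the intestine, possibly through intronic GATA-factor sites, though how often is unknown.

First, list the native sequence you kept and search both intron strands for those sites. Short motifs occur by chance, so treat matches as leads.

The decisive step is to image all three lines beside untagged worms of the same age, using identical settings and including a long exposure. Subtract the untagged mean intestinal intensity from each measurement. If the remainder exceeds the scatter among controls, is specific to the green channel and recurs across lines, it is probably real, and your legend should say so.

If you need its source, look for transgene RNA in the gut, then compare a synthetic-intron version at the same locus. Any claim about native egg-1 requires examining the endogenous product.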